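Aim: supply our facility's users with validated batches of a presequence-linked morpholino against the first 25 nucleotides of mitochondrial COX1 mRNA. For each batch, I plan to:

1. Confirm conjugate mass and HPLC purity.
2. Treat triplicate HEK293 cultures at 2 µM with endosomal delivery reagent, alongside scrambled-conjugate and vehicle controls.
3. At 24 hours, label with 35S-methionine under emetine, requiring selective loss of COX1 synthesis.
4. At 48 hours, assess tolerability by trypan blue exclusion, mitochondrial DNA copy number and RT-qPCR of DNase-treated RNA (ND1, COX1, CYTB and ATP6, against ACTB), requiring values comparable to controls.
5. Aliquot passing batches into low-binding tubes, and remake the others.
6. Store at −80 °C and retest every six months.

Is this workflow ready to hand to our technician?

The conjugate must escape from endosomes, enter mitochondria and bind the start of COX1 mRNA. Failure anywhere along that route would be caught at 24 hours, because emetine silences cytosolic translation and the other mitochondrial products reveal whether inhibition is selective. Emetine is itself toxic, but radiolabelling is a terminal assay, so the later measurements would naturally use parallel cultures. Membrane damage from the presequence or delivery reagent is reasonably covered by the controls and viability test.

By 48 hours, a cell given a good batch has made little COX1 for at least a day. Its complex IV will be declining, but existing enzyme and glycolysis should sustain HEK293 cells in ordinary glucose medium. It is therefore reasonable to expect dye exclusion, mitochondrial DNA copy number and the untargeted transcripts to stay near control values.

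The COX1 transcript is in a different position. It has spent that time bound to the morpholino and excluded from ribosomes. Morpholinos do not recruit RNase H, but that does not guarantee an unchanged message level, because mitochondrial mRNA stability depends on protective proteins and is linked to translation. A blocked message may well be turned over differently, though different labs have seen COX1 mRNA fall, rise or hold steady when translation is inhibited. Morpholino carried through extraction could also impede detection if the amplicon overlaps its binding site. Either effect would follow from successful targeting, and the scrambled control would share neither. Step 4 would nevertheless classify it as poor tolerability. The technician could then discard and remake effective batches repeatedly, while weaker ones might pass.

I would make one change before handing over the workflow: remove COX1 mRNA from the pass criteria and record it for information only, keeping ND1, CYTB, ATP6, copy number and viability as the tolerability requirements. Whether COX1 mRNA will shift substantially is uncertain, but I am fairly confident that requiring it to stay constant risks rejecting good material, and that the remaining measures are better indicators of general harm.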